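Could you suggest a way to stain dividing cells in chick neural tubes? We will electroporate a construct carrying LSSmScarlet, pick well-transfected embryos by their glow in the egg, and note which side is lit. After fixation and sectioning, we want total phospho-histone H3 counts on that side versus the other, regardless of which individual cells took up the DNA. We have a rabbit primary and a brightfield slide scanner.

Your tissue carries a fluorescent marker into a chemical workup designed for another signal, and such workups can wipe a marker out. The usual brightfield method begins with hydrogen peroxide, and even 0.3% for 15 minutes can abolish LSSmScarlet fluorescence. Anyone needing to identify red cells afterwards could be left with nothing to count.

You, though, will have finished with the glow before fixation. Your comparison needs only the recorded side and the stained nuclei, so losing every trace of red cannot change it. Use standard HRP-DAB staining. Keep track of left and right as usual, block endogenous peroxidase with 0.3% peroxide for 15 minutes, and follow with serum, primary, HRP secondary and DAB. Then scan the slides and count both halves.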